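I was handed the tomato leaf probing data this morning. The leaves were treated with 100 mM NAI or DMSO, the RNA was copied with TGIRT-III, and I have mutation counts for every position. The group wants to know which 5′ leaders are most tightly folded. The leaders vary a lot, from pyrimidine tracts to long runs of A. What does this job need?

My instinct is to trust adenine, since it responds strongly in most SHAPE protocols. With NAI and TGIRT-III, though, it can gain the fewest mutations of any base. If I normalize everything together, open A-rich leaders could top my list of folded ones. I will provisionally expect weak adenines and never call them paired on that basis alone. The evidence comes from one protocol, so I need to check. Before normalizing, I will calculate treated minus control rates by base and see whether adenine lags even at exposed, unpaired rRNA positions.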